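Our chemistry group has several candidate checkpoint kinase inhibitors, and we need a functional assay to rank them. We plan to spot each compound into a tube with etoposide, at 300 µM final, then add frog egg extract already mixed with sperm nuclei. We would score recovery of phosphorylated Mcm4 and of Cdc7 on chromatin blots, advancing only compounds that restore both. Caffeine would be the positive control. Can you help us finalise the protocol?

Let the nuclei assemble before they encounter etoposide. In your spotted tubes, it would trap topoisomerase II on decondensing sperm and produce small nuclei short of Cdc7. That shortage is checkpoint-independent, so even an excellent inhibitor could fail your rule.

Incubate sperm in extract at 23 °C, confirm nuclei microscopically, and add etoposide at around 30 minutes. Drop Cdc7 recovery as a criterion and follow a direct checkpoint marker, such as Chk1 phosphorylation. Mcm4 will probably stay phosphorylated, because its loss appears to need reduced Cdc7 as well as checkpoint-recruited phosphatase.

To keep Mcm4 as your score, replace etoposide with 100 µM aphidicolin plus enough PHA-767491 to inhibit Cdc7 partly, roughly 0.75 µM. The shift should nearly vanish and return with 5 mM caffeine. Bisect each band into equal upper and lower parts, and rank compounds by 100 × upper signal / total signal.

These effects have not been consistent across laboratories. Before spending compounds, pilot etoposide at 0, 15 and 30 minutes, with and without caffeine, and inspect nuclear size, Cdc7 and Mcm4.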